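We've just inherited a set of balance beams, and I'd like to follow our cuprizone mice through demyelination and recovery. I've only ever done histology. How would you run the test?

I'd train the mice before starting cuprizone, then test weekly alongside age-matched controls on normal chow, with hindfoot slips and the proportion of trials walked as the main measures. Aim for 12 to 15 per group, plus any you'll take for histology along the way.

Set a beam about 50 cm above padding, with an 80 cm run ending at a dark box containing home bedding. After 30 minutes of settling into the room, give three or four crossings daily for three days, starting on a wide beam and progressing to 12, 8 and 6 mm, since a deficit may show at only one width. Record your baseline the next day.

At each test, film three crossings on each of those three widths, resting mice for a minute or so between runs and allowing 60 seconds per crossing. Scoring blind, first classify each trial as walk, crawl (belly dragging or limbs clasping the sides) or fail, including falls. Then score slips and crossing time, counting a slip whenever a paw drops off the top surface, and average per mouse. Crawling can be fast enough to hide a deficit, though this varies between models, so compare your crawled and walked times on the same beam. Keep the time of day constant, clean between animals, and record weight, since cuprizone reduces it.

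With the usual 0.2% diet for five or six weeks, the key comparisons are the end of feeding and two to four weeks after withdrawal. Deficits are often subtle, so normal crossing can coexist with a thoroughly demyelinated corpus callosum. If the beams show nothing, a complex running wheel with irregularly spaced rungs is more sensitive, though it usually requires single housing.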